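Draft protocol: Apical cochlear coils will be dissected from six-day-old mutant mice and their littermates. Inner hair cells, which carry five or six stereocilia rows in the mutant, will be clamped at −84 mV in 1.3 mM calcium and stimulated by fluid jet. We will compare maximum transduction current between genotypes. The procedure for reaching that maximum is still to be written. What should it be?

Comments: A maximum requires every element to respond while the assembly remains whole. Where some elements are hard to reach, the force needed to engage them may exceed what the assembly can bear, and no setting gives the true total.

Your many-rowed bundles may move poorly in the jet, probably leaving some rows understimulated. A stronger sinusoid can split them before recruiting every channel, so a mutant with larger currents could resemble its littermates. An excitatory offset can reveal the missed current at a safe amplitude, although support is limited and these settings are starting points.

1. Raise the sinusoid until the current levels off, staying below drives that separate rows in pilots.
2. Program five cycles at 50 Hz, a 100 ms step toward the tallest row, and an identical second burst. Use the same timing for both genotypes.
3. Increase the step from a quarter of the peak drive until the second response stops growing, discarding sweeps after any splitting.
4. Run paired bursts without the step to exclude effects of repetition.
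5. Report both peak-to-peak currents and their ratio, second over first. A value above one suggests that the sinusoid alone missed current.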